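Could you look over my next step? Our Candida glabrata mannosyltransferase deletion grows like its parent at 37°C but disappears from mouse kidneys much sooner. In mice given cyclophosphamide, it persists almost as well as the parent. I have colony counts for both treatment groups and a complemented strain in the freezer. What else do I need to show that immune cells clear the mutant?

Rule out temperature first. Healthy mice approach 38°C nightly, where a mutant that thrives at 37°C can fail. Cyclophosphamide can cool them by about 1°C, which could rescue the mutant alone.

Grow all three strains at 36, 37, 38 and 39°C in broth and on agar. Divide mutant growth rate by parent growth rate, and record day and night core temperatures in both mouse groups. If the ratio is lower at untreated temperatures, warm treated mice to match controls. Cooling remains an unproven explanation, but losing the rescue would support it.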